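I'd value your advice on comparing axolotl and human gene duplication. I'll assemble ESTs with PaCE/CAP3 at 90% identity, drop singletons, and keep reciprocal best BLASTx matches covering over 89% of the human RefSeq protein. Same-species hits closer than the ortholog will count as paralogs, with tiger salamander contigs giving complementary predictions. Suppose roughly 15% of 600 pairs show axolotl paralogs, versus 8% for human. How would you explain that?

The figures correspond to about 90 axolotl and 48 human cases, so some 42 extra calls need explaining. The question is whether a second axolotl contig represents a second gene.

One locus can yield several transcripts through alternative splicing, retained introns and different ends, and single-pass sequencing adds errors and chimeras. Assembly at 90% identity merges most alleles and scattered errors, and dropping singletons removes many poor reads. However, isoforms with different exons, or fragments with insufficient overlap, still form separate contigs. The coverage filter secures one nearly complete ortholog but does not show that its same-species hits come from other loci. A second contig from the same gene will almost always be closer than the human ortholog, so it passes the paralog test automatically.

Only 7% of the genes need such a split to explain the whole gap. That is very plausible, particularly because requiring nearly complete contigs favours abundant transcripts, whose variants are sampled often enough to survive singleton removal. Human RefSeq entries are curated and can be collapsed by gene, so the errors do not cancel. Tiger salamander agreement helps exclude random artefacts, but such close relatives also share splice patterns.

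Real duplicates are lost along the way too. Copies above roughly 90% identity may merge, and weakly expressed ones go unsampled. The 15% is therefore neither an upper nor a lower bound.

The excess should not yet be explained by greater duplication in axolotl, and multiple contigs per gene are the first explanation to test. Map each candidate pair to the axolotl genome and count only distinct loci, with human hits likewise collapsed by gene. Near-identical shared sequence interrupted by exon-sized gaps indicates isoforms, whereas substitutions throughout the coding region and divergent untranslated regions support duplication. Only an excess that survives this check, with gene trees confirming its timing, warrants an evolutionary explanation.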